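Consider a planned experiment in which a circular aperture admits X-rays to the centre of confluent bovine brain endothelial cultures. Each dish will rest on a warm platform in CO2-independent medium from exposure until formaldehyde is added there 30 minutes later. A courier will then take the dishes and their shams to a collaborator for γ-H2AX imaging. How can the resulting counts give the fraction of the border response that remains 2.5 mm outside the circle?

A nucleus's recorded count reflects the foci it would have had anyway, any extra foci induced by the exposure, and how efficiently staining and imaging reveal them. Let x be the distance beyond the edge of the circle. Where foci are distinct enough to count, a simple model for the mean is

C(x) = a[B(x) + S(x)],

where B is background, S is the induced response at fixation and a is detection efficiency.

Does the courier require another term? One would be needed if the cultures travelled alive after irradiation. Moving brain endothelial monolayers during that half hour depresses counts about 1.5–3 mm out relative to the border, and sham subtraction does not restore them. Here, however, formaldehyde is added before any dish leaves the platform. Signalling has ended and S is already preserved when the courier arrives, so the model stands.

A sham has no induced response, which makes its mean

H(x) = aB(x).

Subtracting removes the background:

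C(x) − H(x) = aS(x).

Dividing by the same difference at the border removes the shared detection efficiency:

F(x) = [C(x) − H(x)] / [C(0) − H(0)] = S(x)/S(0).

The procedure follows from these equations.

1. Stain and image exposed dishes and shams together with identical settings, so that they share the same a.

2. Locate the aperture outline on every dish. Define one narrow ring just outside it and another centred 2.5 mm beyond it.

3. Count foci per nucleus on coded images and average within each ring.

4. Subtract the corresponding sham means. Confirm that the border response is clearly above zero, since it is the denominator.

5. Calculate F at 2.5 mm for each independent run, then report the mean and its uncertainty across runs.

Book the courier and use this ordinary ratio, with no adjustment for shipping.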